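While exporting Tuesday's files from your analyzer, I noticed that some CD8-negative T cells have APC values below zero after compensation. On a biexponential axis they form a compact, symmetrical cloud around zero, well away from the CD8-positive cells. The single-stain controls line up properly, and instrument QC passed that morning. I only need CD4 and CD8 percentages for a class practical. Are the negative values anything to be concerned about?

No, those negative values are normal, and your data are fine to use. The instrument subtracts background and compensation subtracts spillover, both from measurements that contain some random noise. Cells with essentially no APC signal therefore land slightly above or below zero. A compact, symmetrical cloud, together with well-aligned single stains, is just what correct compensation looks like.

To get your percentages:

1. Keep the biexponential axes, since a log scale piles the negative values against the edge and makes them easy to miss.
2. Gate lymphocytes, singlets, live cells if you included a viability dye, and then CD3+ T cells.
3. Plot CD4 against CD8 and place the quadrant boundaries in the gaps between populations. Include the whole cloud below zero, because many of those events are your CD4 cells.
4. Apply the same gates to each file, check that they fit, and export the CD4+ CD8− and CD8+ CD4− frequencies as percentages of CD3+ cells.

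There is no need to adjust the compensation or rerun anything. If someone in the class asks how fluorescence can be negative, compare it to an empty balance after taring, which flickers a little either side of zero.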